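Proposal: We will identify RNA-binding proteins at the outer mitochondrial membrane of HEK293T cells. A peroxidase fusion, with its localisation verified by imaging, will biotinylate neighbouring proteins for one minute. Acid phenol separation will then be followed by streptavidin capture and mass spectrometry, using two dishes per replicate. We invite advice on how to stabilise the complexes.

Review: A mistargeted enzyme would be the standard objection, but your imaging covers it.

I am more concerned by the two enrichments in series. Their recoveries multiply, so a low efficiency that is tolerable in one step can leave almost nothing after both.

Here streptavidin keeps only a local sliver of whatever survives the phenol. Conventional 254 nm UV lets little protein survive, probably because few bound molecules become linked. You would get a thin list and underestimate the membrane's repertoire.

Please specify mild formaldehyde, which recovers much more protein while remaining RNase-dependent. Biotinylate first, since prior fixation degrades spatial specificity. Then fix with 0.1% for 10 minutes and quench with 125 mM glycine for 5 minutes. Before scaling up, compare it with UV, uncrosslinked and no-RNase preparations, checking before the streptavidin step that hnRNP C is recovered and histone H3 and actin are excluded. Some hits may be indirect partners, so budget for UV confirmation of those you intend to call direct binders.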